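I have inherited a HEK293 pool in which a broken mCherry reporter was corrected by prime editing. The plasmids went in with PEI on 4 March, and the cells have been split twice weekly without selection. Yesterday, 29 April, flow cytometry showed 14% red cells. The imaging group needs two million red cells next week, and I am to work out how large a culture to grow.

Can I carry 14% forward? I would hesitate if it had been read around 72 hours after PEI. At that stage the edited cells tend to be those that took up the most reagent and DNA, and their share can shrink over the next passages, probably because they die or pause while the rest divide.

But the dates put this reading eight weeks after transfection, roughly sixteen splits. Any cells injured by delivery have long since recovered or disappeared, and whatever that cost is already included in yesterday's number. The free plasmid will have been diluted away too, so I expect no further gain. What I have is an established pool passing on a genomic change.

Ordinary proportion will do. Two million divided by 0.14 is about 14.3 million cells in total. I will grow 18 million to cover handling losses, which should contain about 2.5 million red cells. I will seed the flasks at the next split and record the usual count and flow reading at handover.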